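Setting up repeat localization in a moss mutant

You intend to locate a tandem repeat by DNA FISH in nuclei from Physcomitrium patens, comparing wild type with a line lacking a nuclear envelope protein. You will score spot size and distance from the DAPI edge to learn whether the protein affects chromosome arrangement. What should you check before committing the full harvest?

Check fixation in both genotypes. In Marchantia lacking NMCP, routine formaldehyde hides a male sex chromosome repeat that stays visible in wild type, and 0.1% restores detection. Your moss may or may not behave similarly.

Divide each genotype between routine strength and 0.1%, then hybridize and image together with a no-probe control. If the mutant stays blank, probe chromosome spreads before suspecting deletion. Retain routine fixation if both genotypes label well and 0.1% adds nothing. If 0.1% uncovers missing or broader signal in intact nuclei, adopt it for both.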